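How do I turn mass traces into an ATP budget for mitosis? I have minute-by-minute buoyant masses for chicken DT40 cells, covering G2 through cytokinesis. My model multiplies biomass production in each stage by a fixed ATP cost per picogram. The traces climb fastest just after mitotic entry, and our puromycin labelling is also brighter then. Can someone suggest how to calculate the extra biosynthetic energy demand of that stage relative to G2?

Multiplying that slope by a synthesis cost could charge your cells for macromolecules they never made. Cells swell in early mitosis, and accompanying solutes can count as mass. With nine-hour doubling, an extra 0.3% of mass over fifteen minutes inflates the rate by about 15%. Brighter puromycin labelling does not exclude this.

Fix the input first. Weigh cells with vehicle or EIPA, initially 10 µM, present from one to four hours before mitosis onward. Check by volume or density that swelling is blocked, and confirm that G2 growth continues normally. Divide slope by mean mass for the final 30 minutes of G2 and the opening 15 of mitosis, then take each cell's mitotic-to-G2 ratio.

Next, compare ten-minute O-propargyl-puromycin pulses with and without EIPA, normalising prophase to G2 within each sample. If translation is unchanged, multiply your G2 biosynthetic demand per unit mass by the mean inhibited ratio, and report translation separately. If translation drops, you cannot separate the contributions this way.

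Don't substitute a fixed discount. The evidence is thin, and some cells show no rise.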